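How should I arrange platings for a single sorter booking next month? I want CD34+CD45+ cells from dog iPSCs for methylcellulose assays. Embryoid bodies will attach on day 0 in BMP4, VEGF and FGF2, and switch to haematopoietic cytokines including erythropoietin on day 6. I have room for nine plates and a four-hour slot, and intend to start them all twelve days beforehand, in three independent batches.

Best answer: All nine plates would be sampled at the same advanced age. If a population turns over during the wait, replication just repeats the miss. Something similar happens after deleting a gene that mouse sperm precursors need: the deficient cells appear within days and then die, so late samples contain mainly cells that escaped deletion.

Your double-positive cells are similarly short-lived, although we don't know that they die. At day 12 you would have plenty of floating cells and almost nothing to sort, and agreement between batches would make the protocol look convincingly useless.

With this protocol the progenitors are most evident on days 6–7, when round cells are just emerging, and can be absent by day 9. Work backwards from that. Plate embryoid bodies eight, seven and six days before the booking, aggregating each set one day earlier. Put one plate from each independent batch at each age. Day 7 is the best bet, and its neighbours allow for some difference between lines, which hasn't been mapped. As a precaution, keep floating cells at the day 6 medium change and pool them with the gently dissociated adherent layer at harvest. Sort live, single, double-positive cells from each age separately.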